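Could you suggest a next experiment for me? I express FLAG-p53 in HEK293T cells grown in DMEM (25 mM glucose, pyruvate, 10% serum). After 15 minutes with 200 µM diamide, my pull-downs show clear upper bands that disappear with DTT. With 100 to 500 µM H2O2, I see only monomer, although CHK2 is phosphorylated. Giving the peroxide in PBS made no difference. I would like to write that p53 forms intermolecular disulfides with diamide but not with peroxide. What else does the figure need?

It needs cells grown in low glucose. At 25 mM, peroxide-induced p53 complexes can be almost undetectable, whereas after low-glucose culture they can roughly match diamide's. Glucose probably sustains the NADPH that thioredoxin and glutathione use to remove disulfides. Your PBS treatment removed external scavengers but still used cells raised on abundant glucose.

1. Grow cells in DMEM with 5.6 mM glucose, 10% fetal bovine serum and 2 mM glutamine. Try overnight and several days, since the required time is unknown.
2. Add H2O2 in low-glucose medium and harvest early, including your 15-minute point.
3. Carry 25 mM cultures alongside, with untreated and diamide dishes for each medium.
4. Before lysis, apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Lyse with 100 mM iodoacetamide present.
5. Run the FLAG pull-downs with and without DTT, looking for discrete bands that collapse to monomer.

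The glucose effect has only limited blot support, and its mechanism is untested, so let your paired cultures decide the claim. Put both glucose concentrations in the legend.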